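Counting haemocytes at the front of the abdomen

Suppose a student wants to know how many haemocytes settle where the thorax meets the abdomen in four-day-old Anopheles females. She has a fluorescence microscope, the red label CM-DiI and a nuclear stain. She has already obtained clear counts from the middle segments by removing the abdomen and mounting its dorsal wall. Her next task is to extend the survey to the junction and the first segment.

These sites should be counted while the mosquito is still whole. Injected CM-DiI is selective for haemocytes in an intact animal, but flight muscle fibres also incorporate it once they are disrupted. Removing the abdomen damages these fibres, and their fluorescence masks nearby cells, giving a count that is too low. Splitting the thorax or picking out muscle causes the same trouble, and neither rinsing nor fixation should be assumed to prevent it.

The procedure is as follows, although the mounting can be adapted.

1. Inject approximately 75 µM CM-DiI with 0.75 mM Hoechst 33342 in PBS through a small puncture away from the area to be scored.
2. Keep the living mosquito at 27°C for 20 minutes.
3. Anaesthetise it with cold, making no cuts.
4. Secure it on a slide with its back uppermost. Move the wings to expose the junction, taking care not to squeeze the thorax.
5. Without delay, focus through the dorsal cuticle and count labelled cells between the same landmarks in every specimen. Confirm nuclei wherever they can be seen.
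6. Leave anatomical dissection until the count is recorded, or use other animals for it.

To verify the preparation, dissect some of the counted individuals and score the same area again. Subtract each dissected count from its intact count, and look for fibres that have become fluorescent. Positive differences alongside glowing muscle point to masking. There is no general correction factor, so the loss must be estimated from your own pairs.

The student need not abandon her mid-abdominal mounts, because the effect is local. In segment eight, well away from flight muscle, either preparation gives a similar answer. Whether other labels behave like CM-DiI is not established.

Whole animals can still conceal cells that lie deep or beneath dark cuticle. When groups may differ in pigmentation or autofluorescence, check visibility in each and prepare them all alike.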